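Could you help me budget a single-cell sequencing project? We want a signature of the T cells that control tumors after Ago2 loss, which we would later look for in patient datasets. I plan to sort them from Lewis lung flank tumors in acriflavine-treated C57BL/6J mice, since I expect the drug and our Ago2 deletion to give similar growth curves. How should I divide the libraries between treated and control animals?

First settle which tumors contain the response you want to sequence. In subcutaneous Lewis lung carcinoma, Ago2 deletion increases leukocyte numbers and restrains growth through adaptive immunity. Acriflavine at 12.5 mg/kg slows growth equally, yet reduces leukocytes and needs no T or B cells. Your signature could therefore describe T cells that have nothing to do with the benefit. Loading equal cell numbers per library would also hide the drop in infiltration.

Findings vary among laboratories, so spend a little of the budget on a pilot:

1. Collect vehicle, drug and knockout tumors on shared dates, near day five of dosing and near day 17 after implantation.
2. Weigh them and determine CD45+ cells per milligram before any enrichment.
3. Measure the drug's growth effect against vehicle, and the deletion's against wild type, in both immunocompetent and Rag2-deficient animals.

Admit drug-treated samples to the signature only if they agree with the deletion on both the direction of infiltration and the requirement for lymphocytes. Otherwise, split the libraries evenly between knockout and wild-type tumors.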